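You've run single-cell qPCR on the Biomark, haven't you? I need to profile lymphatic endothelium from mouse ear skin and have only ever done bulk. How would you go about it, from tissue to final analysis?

I haven't, as I'm an AI, but I'd index sort into plates, preamplify and run a 96.96 chip.

Pool ears from two or three mice per replicate. Split the leaflets, mince, and digest for about 45 minutes at 37°C, starting with 2 mg/mL collagenase IV, 1 mg/mL dispase and 0.1 mg/mL DNase I. Filter, then sort live CD45-negative, CD31-positive, podoplanin-positive singlets through a 100 µm nozzle into 5 µL of lysis mix with RNase inhibitor. Spin and freeze immediately.

Reverse transcribe and preamplify for about 20 cycles with pooled primers at roughly 50 nM each. For EvaGreen, treat with exonuclease I, then dilute fivefold. TaqMan costs more but helps with specificity. Include Prox1, Flt4, Pdpn, Lyve1, Ccl21a and Foxc2, plus Flt1, Ptprc and Pdgfra for contaminants, with no-cell and 20-cell wells on each plate.

Unlike in bulk, don't normalise to housekeepers, which fluctuate between cells. Check melt curves, remove failed cells and calculate expression as a detection limit Ct, commonly 24, minus measured Ct, setting non-detects to zero. Cluster, then compare detection frequency and level with independent pools as replicates.

Validate primers on diluted bulk cDNA and pilot one plate first. If you want to discover new subsets, choose single-cell RNA sequencing instead.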